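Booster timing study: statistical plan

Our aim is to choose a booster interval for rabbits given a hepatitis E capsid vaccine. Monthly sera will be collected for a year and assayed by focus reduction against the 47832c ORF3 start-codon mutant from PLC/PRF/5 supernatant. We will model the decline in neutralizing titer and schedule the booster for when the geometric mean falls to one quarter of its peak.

Only titers measured against detergent-stripped virus will enter the model. The mutant is released from PLC/PRF/5 cells with a quasi-envelope that shields the capsid, so potent rabbit sera test negative against untreated stock. Such data would show neither a peak nor a decline and would falsely suggest vaccine failure.

Supernatant will be clarified (3,220 × g, 7 minutes) and an untreated sample retained. Our starting conditions will be 1% sodium deoxycholate, added from a 10% (w/v) aqueous solution, for 2 hours at 37°C, followed by ultrafiltration (polyethersulfone, 50,000 molecular weight cutoff, 3,320 × g, 10 minutes). This uncovers the capsids and leaves them infectious. Every fourfold serum series will receive the same dose, defined by infectious titer because the mutant has less infectivity per RNA copy than wild type.

From the peak onward, log2 of the 50% titer will be regressed on time, with a random effect for rabbit. We will place the booster at the month when the fitted titer against stripped virus has dropped by two log2 units.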